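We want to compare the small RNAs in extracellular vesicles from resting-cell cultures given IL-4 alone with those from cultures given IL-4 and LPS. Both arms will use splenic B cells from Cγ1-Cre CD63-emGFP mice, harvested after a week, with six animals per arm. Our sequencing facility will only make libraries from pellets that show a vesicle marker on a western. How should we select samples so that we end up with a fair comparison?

The entry test could bias your comparison before any RNA is read. In this system, LPS plus IL-4 pellets blot strongly for CD9, CD81 and CD63, but IL-4-only pellets reliably show just CD9. Requiring CD81 or CD63 could eliminate one arm or leave only its unusual members.

1. Agree with the facility on CD9 for both arms.
2. Incubate complete medium without cells for the same week, using the same exosome-depleted serum, and pellet it like the samples.
3. Run 10 µg of each preparation under non-reducing conditions, beside a blank from the same volume of medium as the IL-4-only lane. Probe the first set for all three markers to confirm the choice.
4. Hold back any sample whose CD9 resembles the blank, since that signal may come from serum.

A band above the blank does not exclude debris, so describe the RNA as coming from the vesicle pellet. Submit the samples whose CD9 clearly exceeds background, including IL-4-only samples with no visible CD81 or CD63.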